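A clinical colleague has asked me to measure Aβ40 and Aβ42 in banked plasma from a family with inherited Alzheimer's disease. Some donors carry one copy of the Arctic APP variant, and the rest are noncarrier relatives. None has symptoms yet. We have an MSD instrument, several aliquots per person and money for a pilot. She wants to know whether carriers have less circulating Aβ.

The carriers are heterozygous, so their plasma should hold both normal Aβ and a form altered within the 4G8 epitope. That makes me wary of the concentrations, but it does not establish that 6E10 will detect more. Residual binding, plasma background and truncated forms could leave 4G8 ahead, as it seems to be in young Arctic mouse brain. That is weak evidence, and it cannot choose a kit for human plasma.

I will spend the pilot on both kits, using separate carrier and noncarrier pools titrated from 1:4. Taking Aβ40 and Aβ42 in turn, I will see which kit tolerates the most dilution while still quantifying, with good linearity and spike recovery.

Accuracy needs its own test. I will spike equal amounts of synthetic normal and Arctic peptides, alone and mixed, into plasma. If their responses differ, no single correction will fix an unknown mixture, and Aβ42/Aβ40 may stay biased too. Before telling her that carriers have less Aβ, I would need confirmation from an assay that reads both forms equally.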